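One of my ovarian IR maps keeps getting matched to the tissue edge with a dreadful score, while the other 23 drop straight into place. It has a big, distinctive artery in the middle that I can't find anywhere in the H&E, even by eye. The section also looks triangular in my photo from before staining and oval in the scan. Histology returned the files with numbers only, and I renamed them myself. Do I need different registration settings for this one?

Probably not. This looks like the wrong H&E file, through a mix-up in renaming or at histology. Staining shouldn't turn a triangle into an oval or remove a large artery, and 23 successes suggest your settings are fine.

The quickest check is to hold the physical stained slide beside your photo and the scan:

- If the slide is triangular and has the artery, you have the wrong scan. Look through thumbnails of all the original files for that shape. Many slide formats also store a picture of the label, which QuPath can display. Check whether the slide carries a second piece of tissue that was scanned instead.
- If the slide is oval too, suspect a labelling error or, if it was meant to be an adjacent section, a much deeper cut. Ask histology for their list linking numbers to blocks and slides.

A straight swap would spoil two pairs, so with only one failure, look especially for a duplicated file, an unused scan or someone else's specimen. Confirm the other 23 against the labels while you're there.

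Once you find the right image, or have the slide rescanned, rerun with the same settings. If it can't be traced, request a new section or leave this map out of the paired analysis. In future, keep the original filenames and pair them through a lookup table.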